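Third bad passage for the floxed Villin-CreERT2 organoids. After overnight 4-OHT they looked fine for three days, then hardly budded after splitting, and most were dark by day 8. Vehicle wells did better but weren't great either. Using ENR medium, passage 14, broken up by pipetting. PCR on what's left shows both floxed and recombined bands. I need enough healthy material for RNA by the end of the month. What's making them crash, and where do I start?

You probably have a struggling culture with a real deletion phenotype on top, since the vehicle wells are poor and the treated ones worse. The two bands could mean incomplete recombination, or that escapers are replacing deleted cells.

- Fix the baseline first. Weak R-spondin or Noggin is likeliest, so make ENR from fresh stocks and thaw an earlier passage. Split into crypt-sized fragments, adding 10 µM Y-27632 and 3 µM CHIR99021 for the first two days.
- The gene may be needed for stem cell renewal, which often shows only after splitting. Compare PCR on days 2 and 8, since a fading recombined band suggests deleted cells are being lost.
- Cre activation or 4-OHT may be toxic. Try 100, 250 and 500 nM overnight, keeping solvent at or below 0.1%, alongside Villin-CreERT2 organoids with no floxed allele. If those also crash, use the lowest dose that deletes.

For your deadline, skip the split after induction. Expand untreated organoids, return them to plain ENR for a few days, then induce and harvest at 48 to 72 hours, while they still look healthy. Three or four domes per sample, lysed directly, usually give enough RNA. Confirm deletion by qPCR within the floxed exon.

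If you have a spare mouse, start fresh crypts this week as insurance, since they should be usable in about two weeks.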